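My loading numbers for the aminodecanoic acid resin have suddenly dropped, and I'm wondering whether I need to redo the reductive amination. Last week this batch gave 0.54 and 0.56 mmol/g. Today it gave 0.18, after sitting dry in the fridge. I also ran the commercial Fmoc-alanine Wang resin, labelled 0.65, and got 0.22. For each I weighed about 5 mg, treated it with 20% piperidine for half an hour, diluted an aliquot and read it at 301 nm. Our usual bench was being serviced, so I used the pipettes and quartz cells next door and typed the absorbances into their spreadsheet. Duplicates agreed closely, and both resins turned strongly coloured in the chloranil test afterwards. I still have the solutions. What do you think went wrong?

Don't redo the reductive amination. This is almost certainly a measurement or calculation error, because both resins fell by the same factor: yours reads 33% of its earlier value and the commercial one reads 34% of its label. Scaling to that control puts yours at about 0.53 mmol/g.

My first suspect is the spreadsheet, which may assume a different dilution, volume or path length. Recalculate from the raw absorbances. Loading in mmol/g is absorbance times the original volume in mL times the dilution factor, divided by the product of 7.8, the path length in cm and the resin mass in mg. That uses an extinction coefficient of 7,800 per molar per centimetre, so substitute last week's if it differed. For example, 5 mg at 0.55 mmol/g in 1 mL, diluted a hundredfold, should read about 0.21 in a 1 cm cell.

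If the absorbances really are low, look at the cells. A 3 mm path treated as 10 mm would give nearly this result. Check the markings and orientation, then read your saved dilutions in a known 1 cm quartz cell against a matching blank.

The remaining suspect is the pipetting, since an unfamiliar volume display can give the same wrong aliquot every time, with excellent duplicates. Weigh water at the settings you used, expecting 100 mg per 100 µL, and make fresh dilutions from the saved deprotection solutions with your own pipettes. Keep those tightly capped and do it soon.

The chloranil result shows that free amine is present, although it cannot show that deprotection was complete. Only if all three checks pass would I repeat the assay on both resins with fresh piperidine solution and another spectrophotometer. Once the Wang resin reads near 0.65 again, use the value you get for yours and carry on.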